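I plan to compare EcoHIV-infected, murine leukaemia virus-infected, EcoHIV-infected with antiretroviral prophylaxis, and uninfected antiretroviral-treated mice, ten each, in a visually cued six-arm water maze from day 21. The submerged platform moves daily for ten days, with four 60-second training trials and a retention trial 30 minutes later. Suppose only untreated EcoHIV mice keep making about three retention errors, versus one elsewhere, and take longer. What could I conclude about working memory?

Let's start with what goes into the mice besides virus. The inoculum carries producer-cell material that could cause inflammation, but the prophylaxis group receives that too and performs well. The drugs and dosing could affect behaviour, but the uninfected treated mice match the untreated leukaemia virus group. To fool us, the drugs would have to cancel an inoculum effect lasting three weeks or more, independently of blocking infection. That is unlikely.

Next we take the water and the cues. Water cools and tires a mouse, and the cues demand eyesight, so a sick or poorly sighted animal could look forgetful. Slow swimming readily lengthens latency, but it doesn't readily triple wrong-arm entries, unless we score floating as an error. Poor vision could, although it would have to be severe enough to obscure large cues, which we wouldn't expect this early in a usually mild infection. Swim speeds and a visible-platform session would check both.

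Then we have the platform move and the wait. Moving the platform makes yesterday's answer useless, so we are testing memory for today's location. However, a mouse that never learned it will also fail 30 minutes later. With five candidate arms, random searching gives roughly two errors without revisits and four with them, so three is near chance. We therefore need trial four to tell us where the failure lies.

We could conclude that EcoHIV impairs performance on this spatial working memory task, that prophylaxis prevents this, and that the comparison retrovirus doesn't reproduce it. Impaired memory is the likeliest reading, with normal visible-platform performance needed to secure it. If the mice match controls by trial four and then slip, we can specify forgetting over the delay. If they never improve, we should report impaired within-day learning and working memory, without claiming faster forgetting.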